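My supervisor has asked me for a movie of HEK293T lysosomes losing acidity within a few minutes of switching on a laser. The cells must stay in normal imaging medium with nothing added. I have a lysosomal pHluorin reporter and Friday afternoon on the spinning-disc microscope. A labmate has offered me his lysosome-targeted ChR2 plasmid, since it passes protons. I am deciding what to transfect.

I should transfect lysosomal NpHR3.0-mCherry with the pHluorin and stimulate at 594 nm. That chloride pump raises luminal pH without an inhibitor. The offered ChR2 would lower it, because proton permeability does not predict the net effect while V-ATPase runs. To get alkalinisation from ChR2, I would need to block the pump, which my brief rules out.

On Friday I will take a baseline with dim 488 nm light, start stimulation, and film for three minutes. I expect steady brightening, while equally illuminated mCherry-and-reporter cells should remain unchanged.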